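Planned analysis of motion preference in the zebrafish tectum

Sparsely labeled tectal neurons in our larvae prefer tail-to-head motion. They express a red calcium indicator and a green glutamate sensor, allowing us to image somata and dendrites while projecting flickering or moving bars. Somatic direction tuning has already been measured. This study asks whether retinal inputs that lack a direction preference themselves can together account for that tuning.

The primary measurement will be a separate space-time receptive field for every resolvable glutamate input. Differences in size, orientation or surround can produce almost as much tuning as differences in speed of response. A somatic map blends overlapping inputs, so absence of tilt cannot exclude these mechanisms.

Using small regions confirmed as untuned, we will present independent black or white bars at several orientations, scaled to larval fields, until split halves agree. Onset-aligned averages in 20 ms bins will yield central time course, half-maximum width at peak, elongation and surround properties. Each will be regressed on field position along the preferred axis, grouped by neuron and larva.

Summed input fits will predict withheld motion trials at several speeds. We will equalize each property in turn and report the fall in ΣR(θ)cos(θ)/ΣR(θ), where R is peak response and θ is angle from preferred.

Because the rationale comes from simulations, we will check that artificial gradients remain recoverable under our imaging noise. Inhibitory contributions will remain unresolved.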